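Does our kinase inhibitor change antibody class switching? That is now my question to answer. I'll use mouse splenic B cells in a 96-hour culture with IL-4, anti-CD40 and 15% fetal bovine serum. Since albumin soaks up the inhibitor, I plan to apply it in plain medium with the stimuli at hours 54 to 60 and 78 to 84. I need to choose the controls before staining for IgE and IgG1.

Ordinarily I'd leave control wells in complete medium and take steady IgG1 as evidence of harmless handling. That would mislead me here. Two 6-hour stretches without serum reduce the IgE-positive fraction of these cells and scarcely touch IgG1, so I could credit the kinase with an effect of the medium.

Why does IgE suffer? The serum carries glucocorticoid activity, which acts directly on the B cells to support IgE switching. Receptor blockade likewise lowers IgE and spares IgG1 with serum present. I can be confident of that explanation, although I'd need to prevent the loss whatever its cause.

B-27 at 2% gives complete rescue, but it contains the albumin I'm avoiding. That leaves corticosterone or dexamethasone at 100 ng/mL. Steroid can boost IgE in its own right, so the dose must match across wells.

I'll give inhibitor and vehicle wells both serum-free pulses with 100 ng/mL corticosterone, 5 ng/mL IL-4 and 0.5 µg/mL anti-CD40, and wash them back into serum medium after each.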